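How can a sample look normal after a real disturbance? Low antibiotic doses alter the bacteria in aquarium water, but a week after dosing ends the change may be undetectable. Routine water replacement possibly flushes away both the drugs and the altered community.

Similarly, a mouse can fall ill days after a damaging dose with normal blood markers of heart injury. They peaked while it looked well, and probably cleared as leakage eased. Both signals are temporary, so the sampling date decides what is found.

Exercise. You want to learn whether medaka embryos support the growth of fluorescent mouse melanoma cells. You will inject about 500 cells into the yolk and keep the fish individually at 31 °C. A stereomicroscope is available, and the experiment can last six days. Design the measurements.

Solution. Injection, like dosing, starts a process that may reverse before the experiment ends. Burden is the signal, and the host might remove it. In zebrafish yolk, B16 melanoma can expand for three days and then decline abruptly, possibly through immunity. If medaka behave similarly, a final reading alone could wrongly suggest that they support no growth.

This is only a suspicion. Even zebrafish results conflict between labs, with yolk grafts enlarging, holding steady or shrinking despite growth at other sites. Therefore, do not borrow day 3 as an endpoint. Pilot the yolk against a second site, using the same cells and temperature, and image at injection and daily thereafter. Measure area times mean fluorescence over all deposits, after verifying that it tracks cell number. Report peak/start and final/peak if the curve rises and falls, and final/start if it does not.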